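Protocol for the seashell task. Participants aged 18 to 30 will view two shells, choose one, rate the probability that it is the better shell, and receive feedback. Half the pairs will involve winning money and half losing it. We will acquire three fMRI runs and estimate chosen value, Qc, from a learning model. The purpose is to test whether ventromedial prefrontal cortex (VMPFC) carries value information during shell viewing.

1. Z-score Qc and confidence within participant and run, across conditions. This makes coefficients comparable and preserves higher confidence for gains.
2. Inspect their collinearity, because strong overlap makes separate estimates imprecise.
3. Put both on one viewing regressor, with serial orthogonalisation off. In young adults learning from monetary gains and losses, ratings predict VMPFC activity better than Qc, so a Qc-only effect cannot establish value coding.
4. Fit Qc with and without confidence in one independent VMPFC mask. Keep other regressors fixed so that any change comes from adding confidence.
5. Test the joint coefficients against zero and compare them by paired t-test, since one significant coefficient does not establish a difference.

A new student asks, "Is this certain to give us an answer?"

No. The variables can overlap too much, and even a clear winner does not identify the region's computation. If Qc survives, report value beyond rated confidence. If it fails and confidence is stronger, report that ratings predict better, leaving value possible. Otherwise, recruit more participants or redesign the task.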